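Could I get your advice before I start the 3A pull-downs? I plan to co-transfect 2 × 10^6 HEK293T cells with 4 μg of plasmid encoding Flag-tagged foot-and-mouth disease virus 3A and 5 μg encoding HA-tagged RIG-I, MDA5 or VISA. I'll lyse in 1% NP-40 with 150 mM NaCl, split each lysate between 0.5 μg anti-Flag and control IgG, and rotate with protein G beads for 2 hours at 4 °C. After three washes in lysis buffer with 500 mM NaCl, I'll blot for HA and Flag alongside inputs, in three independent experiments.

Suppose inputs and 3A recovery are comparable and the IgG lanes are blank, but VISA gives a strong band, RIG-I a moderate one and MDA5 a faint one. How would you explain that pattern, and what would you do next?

The first thing I'd consider is whether two overexpressed proteins are simply sticking together, or associating through their tags. Blank IgG lanes exclude binding to beads and antibody in general, but not a sticky bait. To explain your result, though, stickiness would have to survive three 500 mM salt washes and discriminate sharply among three preys with the same HA tag and similar inputs. Flag and HA have no appreciable affinity for each other, so a tag artefact is unlikely. Background could account for the faint MDA5 band, but it is a poor explanation for the whole pattern.

A more relevant limit is that co-precipitation needn't mean direct contact. Both 3A and VISA are membrane-anchored, and VISA oligomerises, so each captured complex may bring down many HA tags. RIG-I and MDA5 also bind VISA and RNA, either of which could bridge them to 3A. Bridging by scarce endogenous VISA could plausibly yield weak bands, and oligomerisation could magnify the ranking, so I wouldn't read intensities as affinities.

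I'd take the pattern as preferential association of 3A with VISA, weaker and possibly indirect association with RIG-I, and marginal association with MDA5. Go ahead as planned, adding an empty Flag vector and an unrelated HA-tagged membrane protein to check specificity. Next, do the reciprocal pull-down and test whether 3A recovers endogenous VISA. Then repeat the RIG-I and MDA5 pull-downs in VISA-knockout cells and after RNase treatment, where loss of signal would identify the bridge. Finally, use an IFN-β reporter driven by RIG-I, MDA5, VISA or TBK1. If 3A suppresses the first three but spares TBK1, that would support interference at or near VISA.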